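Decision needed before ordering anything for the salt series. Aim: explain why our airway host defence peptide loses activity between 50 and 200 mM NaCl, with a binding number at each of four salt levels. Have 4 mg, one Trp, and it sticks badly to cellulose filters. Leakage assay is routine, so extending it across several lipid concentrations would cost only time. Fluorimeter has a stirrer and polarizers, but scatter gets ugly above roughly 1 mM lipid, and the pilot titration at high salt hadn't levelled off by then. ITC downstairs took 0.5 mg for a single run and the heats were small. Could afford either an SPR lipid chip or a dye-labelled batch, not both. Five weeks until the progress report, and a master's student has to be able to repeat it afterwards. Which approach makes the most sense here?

Measure free peptide by decomposing full Trp spectra, and order neither for now. This needs a blue shift on binding but no plateau, so you can stay below 1 mM lipid, and a student can repeat it. Extending leakage across lipid concentrations gives only apparent constants, which may overstate binding severalfold even with good fits, possibly because leakage also depends on later steps.

- At 50, 100, 150 and 200 mM NaCl, run your usual leakage curves. Match osmolarity across the membrane, use low-binding plastic, and fix the reading time.
- Record spectra with dye-free vesicles under those conditions, and at five lipid concentrations from about 25 µM to 1 mM. Excite at 280 nm with stirring and crossed polarizers, subtract blanks, and correct scattering losses against free tryptophan.
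- Fit two log-normal bands, fixing one to the peptide's position and width in matching buffer. Its amplitude, relative to the same dose without lipid, is the fraction free.
- The partition coefficient is bound peptide per lipid, times 55.3 M, divided by free peptide. It can vary with concentration, so compare salts at matched peptide and lipid.
- Less binding with steady coverage at 50% leakage means salt weakens binding, while a rising coverage requirement means bound peptide becomes less effective.

Run both salt extremes in week one, leaving three weeks for the rest and replicates. If the 200 mM bound band is indistinguishable from zero, report an upper limit on affinity. Only then would I buy labelled peptide, for titrations at higher lipid, checking that its activity is unchanged. SPR is vulnerable to this peptide's stickiness, and ITC in duplicate would consume the whole stock.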